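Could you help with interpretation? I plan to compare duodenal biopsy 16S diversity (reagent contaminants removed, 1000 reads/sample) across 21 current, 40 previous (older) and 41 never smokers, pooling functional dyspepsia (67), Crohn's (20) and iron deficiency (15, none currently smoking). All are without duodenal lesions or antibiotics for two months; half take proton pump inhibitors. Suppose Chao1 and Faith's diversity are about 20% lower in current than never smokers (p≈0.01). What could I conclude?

Let's follow the bacteria, starting on the mucosa, where diagnosis and acid suppression could shape them independently of smoking. Could patient mix produce a 20% gap? Even if all 15 iron-deficient patients were among our 41 never smokers, they would need roughly 70% higher diversity than everyone else. If Crohn's disease or proton pump inhibitor use were 30 percentage points commoner in smokers and lowered diversity by a fifth, we would get roughly 6%. Without duodenal lesions or recent antibiotics, several sizeable imbalances, perhaps including sex and body mass, would have to align. That is possible but unlikely, and the older previous smokers sit outside this comparison.

Next we take the biopsy, leaving most luminal organisms behind. Extraction loses some tough-walled cells, and PCR favours some templates, but both groups pass through the same filters. Reagent DNA can enter here, and we have removed those contaminants.

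Finally we keep 1000 reads, often losing taxa near or below 0.1%. If a few organisms dominate in smokers, rare ones can drop below detection while still being present, lowering both indices. Equal depth keeps the comparison fair, but we are measuring detectable diversity.

We could therefore conclude that current smoking is associated with about 20% lower detectable richness and phylogenetic diversity in these patients' duodenal mucosa. We would report an estimate adjusted for diagnosis, acid suppression, age, sex and body mass, and expect the association to persist, perhaps somewhat reduced. It would not establish causation or extend automatically to healthy people.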